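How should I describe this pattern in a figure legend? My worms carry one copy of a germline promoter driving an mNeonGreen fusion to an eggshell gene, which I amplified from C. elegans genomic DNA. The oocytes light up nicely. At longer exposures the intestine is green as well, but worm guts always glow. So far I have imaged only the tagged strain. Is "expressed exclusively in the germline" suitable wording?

Not yet, because some of that glow could be your fusion. Amplifying genomic DNA retained the gene's introns, and these may contain enhancers that work outside the promoter's usual tissue. Sites for intestinal GATA factors are one possible cause, though how often this happens is unknown.

The deciding test is to image whole, age-matched untagged worms with exactly the same settings. Subtract their mean intestinal intensity from that of your tagged worms, and compare the remainder with the spread among controls. If the excess is specific to the mNeonGreen channel and appears in independent insertions, it is probably real and belongs in your legend.

You can also scan both intron strands for GATA sites, but short motifs often occur by chance. To find the source, look for transgene RNA in the gut, then compare a synthetic-intron version at the same locus. If that still glows above background, examine the promoter, UTRs and insertion site.

Even confirmed gut signal describes only the transgene. The native gene needs its own check.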